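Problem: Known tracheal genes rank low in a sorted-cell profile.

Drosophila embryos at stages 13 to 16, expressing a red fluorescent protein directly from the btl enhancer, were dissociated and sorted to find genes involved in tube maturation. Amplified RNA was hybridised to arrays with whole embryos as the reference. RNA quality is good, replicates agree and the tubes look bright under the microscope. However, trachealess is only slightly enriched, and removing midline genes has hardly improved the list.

Likely cause: The reporter also marks amnioserosa, lateral ectoderm and endoderm, which the sorter collects and midline subtraction leaves behind. Roughly twofold trachealess enrichment is unsurprising.

Remedy: Switch enhancers, or gate on two labels shared only by trachea. Do not assume that btl-GAL4 is cleaner.

Checks: Evidence is limited to one reporter, and gating and measurement may contribute, so test both old and new labels. Survey whole embryos at high gain across stages 13 to 16. Sort at several thresholds, then measure sorted-to-embryo qPCR ratios for trachea, every other fluorescent tissue and unlabelled mesoderm (twist). Persistent twist suggests carryover, so tighten the gate. Off-target enrichment matching tracheal enrichment implicates the label. An exclusive marker's ratio approximates the tracheal share of sorted RNA divided by its share of embryo RNA, but expression elsewhere and array compression make trachealess an unreliable purity gauge.

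Existing data: Tally in situ patterns (tracheal, ubiquitous, elsewhere, undetected) in 0.5 log2 signal bins to assess the mixture. Report the cells as reporter-positive, and verify candidates by staining.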